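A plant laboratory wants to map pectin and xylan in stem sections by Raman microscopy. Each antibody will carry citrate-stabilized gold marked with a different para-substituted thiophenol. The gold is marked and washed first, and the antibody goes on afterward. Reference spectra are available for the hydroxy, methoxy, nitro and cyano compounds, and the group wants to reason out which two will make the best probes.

Most people would first pick well-separated bands, favouring water-friendly groups. However, a usable signal requires dispersed probes, dispersion requires charge repulsion, and thiols displace the citrate supplying that charge. Selection must therefore begin with charge retention.

Electron-withdrawing groups retain more charge, possibly by favouring thiolate binding, although that explanation is unproven. Because Hammett σp measures withdrawal, it gives the order: nitro (0.78), cyano (0.66), methoxy (−0.27), hydroxy (−0.37). The last two promote aggregation despite being polar. Keep the first two, confirm that their bands differ, and check that both probes remain red after washing.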